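**Handout: Interpreting inhibition**

Does a drug's effect tell you only about its advertised target?

Aminooxyacetate is used to block an enzyme that makes hydrogen sulfide, yet it can make bacteria release more gas. It probably also inhibits related enzymes that consume sulfide, while other producers carry on. The measurement combines everything the drug affects.

Whenever linked processes feed one readout, a change cannot automatically be assigned to just one of them.

**Exercise**

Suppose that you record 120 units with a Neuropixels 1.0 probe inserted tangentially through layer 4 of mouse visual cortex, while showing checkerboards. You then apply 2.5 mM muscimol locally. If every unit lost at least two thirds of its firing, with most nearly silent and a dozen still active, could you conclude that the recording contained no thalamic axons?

**Solution**

No. The inference treats every decrease as action on the named target. Local neurons stand where the sulfide producer stood, and incoming axons are the overlooked second party, perhaps affected through lost corticothalamic feedback or presynaptic receptors. Unlike the bacterial result, this one does not reverse. Both populations decline, so axons would be miscounted as cortical cells.

Cortical muscimol can remove about 80% of thalamic axon firing. Not every lab finds this, so it needs testing in your preparation. The dozen units firing beside silent neighbours are your candidates, although incompletely silenced local cells could behave similarly. Average their raw signals on all channels, seeking a brief spike and then a slow peak, over 1 ms long and more than 10 channels wide. Call units with both signs putative axons, and confirm them by silencing the visual thalamus with tetrodotoxin.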